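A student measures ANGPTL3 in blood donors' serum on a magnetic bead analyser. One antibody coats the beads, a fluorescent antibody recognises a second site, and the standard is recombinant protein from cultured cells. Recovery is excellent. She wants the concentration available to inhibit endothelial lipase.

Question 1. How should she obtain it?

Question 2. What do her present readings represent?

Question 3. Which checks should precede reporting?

Answer 1. Use one N-terminal monoclonal both on the beads and for detection, calibrated with verified trimer. Capture occupies a monomer's only epitope, so only oligomers fluoresce.

Answer 2. They represent monomers and trimers together. Her standard is mostly active trimer, but serum ANGPTL3 appears to be mostly full-length monomer, which mutant experiments suggest cannot inhibit the lipase. Expect more than twofold overstatement.

Answer 3. Size-fractionated serum should give one early peak. Spiked wild-type trimer should raise that peak, while a trimerisation-defective mutant should barely change it.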